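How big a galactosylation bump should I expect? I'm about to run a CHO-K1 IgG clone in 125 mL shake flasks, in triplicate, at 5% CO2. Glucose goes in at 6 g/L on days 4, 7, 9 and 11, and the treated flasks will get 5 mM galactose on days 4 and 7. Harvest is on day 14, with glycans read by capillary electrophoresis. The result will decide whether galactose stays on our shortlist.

Best answer: Put your supplement and your main feed in the same units, because you're adding a little of something to a lot of something very similar. Minor substrates can have surprisingly weak effects under those conditions, possibly because cells mostly take up the major one.

Your galactose comes to 1.8 g/L over the run, against 24 g/L glucose. I'd expect a small bump at best. Your triplicates might agree beautifully and still get galactose thrown off the shortlist unfairly.

The catch with sugar precursors is that spiking them over normal glucose can show next to nothing, while trading a big slice of that glucose for them can give a clear shift. A bigger spike isn't a dependable fix, as even tens of millimolar can do little. That said, labs get mixed results, and it's unsettled whether ratio, cumulative dose or timing makes the difference, so compare the approaches on your clone.

Keep your planned flasks, and add ones where galactose makes up 10, 21, 42 and 83% by mass of all four feeds. The top level is about 5 g/L galactose with 1 g/L glucose, so check residual glucose often. If it hits zero, use a smaller fraction, since routine rescue shots change the mix you're testing. Confirm any hit in a pH-controlled bioreactor, where the effect can be larger. If you only have room for the original design and it comes out flat, log it as "inactive as a bolus" and run the replacement series before touching the shortlist.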